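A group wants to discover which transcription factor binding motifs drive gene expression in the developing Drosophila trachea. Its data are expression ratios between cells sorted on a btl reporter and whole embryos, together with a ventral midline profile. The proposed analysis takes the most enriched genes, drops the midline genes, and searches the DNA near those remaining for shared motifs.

Sorting pools all bright cells. If tissue i supplies RNA fractions pᵢ of the sort and fᵢ of the embryo, and expresses a gene at level xᵢ, enrichment is Σpᵢxᵢ/Σfᵢxᵢ. For a tissue-exclusive gene, this becomes pᵢ/fᵢ, so equally recovered tissues give equal enrichment.

Because btl also labels amnioserosa, lateral ectoderm and endoderm, their genes can rank alongside tracheal genes after midline removal and contribute their own motifs. Therefore, search only genes confirmed as tracheal by staining, or sort again with a narrower label validated by whole-embryo imaging and tissue-marker qPCR.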